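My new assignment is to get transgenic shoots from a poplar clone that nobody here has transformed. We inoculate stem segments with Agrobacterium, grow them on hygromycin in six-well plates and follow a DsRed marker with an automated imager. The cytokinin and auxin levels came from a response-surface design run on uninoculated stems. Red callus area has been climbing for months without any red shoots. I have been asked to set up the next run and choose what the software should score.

The fitted surface describes healthy stems and a single auxin. Infected cells on hygromycin may need something else, and no dose curve for one auxin can predict the response to another. Scoring red area would merely reward callus.

I will therefore rebuild the design on inoculated segments under selection, with auxin identity as a factor. I will include indole-3-acetic acid and indole-3-butyric acid, initially at 0.1–0.5 mg/L in increments of 0.1, crossed with cytokinin levels around our present one. Our current recipe will be the control. Each well keeps its combination from preculture until shoots form, since switching back could remove the very condition those cells need.

The software should flag red shoots for me to verify, and the score will be independent red shoots per inoculated segment. To be 95% sure of seeing one at rate p, I need about 3/p segments, or 150 per treatment at 2%, spread across plates and infection days.

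The evidence for this approach is limited and comes from grapevine, so my own screen must establish the auxin and dose for poplar.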